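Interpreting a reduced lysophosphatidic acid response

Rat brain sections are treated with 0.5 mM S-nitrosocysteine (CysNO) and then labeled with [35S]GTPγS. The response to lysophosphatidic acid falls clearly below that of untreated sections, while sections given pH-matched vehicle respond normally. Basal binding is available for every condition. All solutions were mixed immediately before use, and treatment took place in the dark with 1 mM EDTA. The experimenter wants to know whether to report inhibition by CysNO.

The standard reading credits a lost response to the donor named on the tube, and it can fail when that tube has been standing. CysNO left for a couple of days in light and air can suppress receptor-stimulated binding almost completely, probably through decomposition products. Such a stock can mimic inhibition when used as a treatment, or distort the comparison when used as a negative control.

Here, every solution was made just before use, and the references are untreated and vehicle sections. No slide received aged stock, so the standard reading holds and there is no old solution to validate.

Calculate percent of control as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Use the matching basal values, since fresh donor can raise them. If the reduction is consistent across animals, report that fresh CysNO inhibits the response.

A claim about mechanism needs the ordinary follow-up. Test reversal with 1 mM dithiothreitol during labeling, repeat with fresh S-nitrosoglutathione, and compare with nitroprusside and 8-bromo-cGMP.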